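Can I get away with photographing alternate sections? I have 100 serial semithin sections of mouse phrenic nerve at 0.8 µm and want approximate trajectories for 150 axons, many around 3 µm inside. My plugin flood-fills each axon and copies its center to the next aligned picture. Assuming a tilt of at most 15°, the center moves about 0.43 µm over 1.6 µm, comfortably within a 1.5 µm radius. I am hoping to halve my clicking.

Best answer: Use all 100. Alternate sections will save microscope time, but you will probably click about a third more.

Your trigonometry is fine for a straight pipe. Real axons wiggle and change outline, and your pictures will be slightly out of register. Below about 4 µm, that is often enough to drop the copied point outside the interior. You would take half as many steps, with each one more than twice as likely to fail. Going to every third section is somewhat worse again.

The exact penalty has little evidence behind it, so check your own material. Photograph a short run completely, pick axons that include a fair share of the tiniest, and trace those same axons using every picture, every second and every third. Compare the total requests for help over the same distance. For the whole job, budget 150 × number of pictures × stops per axon per picture at that spacing.

Look over the finished paths too, since a fill can slip into a neighbor without complaining.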